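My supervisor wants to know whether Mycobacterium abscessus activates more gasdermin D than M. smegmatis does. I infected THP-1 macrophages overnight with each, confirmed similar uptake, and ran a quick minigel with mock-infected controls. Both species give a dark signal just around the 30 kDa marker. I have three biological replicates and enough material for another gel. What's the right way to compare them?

The natural first move is to compare total 30 kDa intensity between species. But either infection may yield two neighboring gasdermin D fragments, and only one lines up with the pore-forming product. Equal totals could therefore conceal quite different amounts of the fragment you care about. Switching antibodies is no safeguard, as both bands can react again.

Spend your remaining material on a gel that includes a standard: THP-1 macrophages primed with LPS (100 ng/mL, four hours) and triggered with nigericin (20 µM, 30 minutes). Separate 20 µg of each lysate thoroughly on 12% Bis-Tris and image lightly enough to see a 1–2 kDa split.

Find the band that travels with the standard, normalize it alone to actin, and compare that value between species across replicates. It should be the upper band, though support for that pattern is narrow, so mix standard with sample if the match is doubtful. Tabulate the other as unassigned. Even harmless mycobacteria can generate both, so the presence of either says nothing by itself about virulence.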